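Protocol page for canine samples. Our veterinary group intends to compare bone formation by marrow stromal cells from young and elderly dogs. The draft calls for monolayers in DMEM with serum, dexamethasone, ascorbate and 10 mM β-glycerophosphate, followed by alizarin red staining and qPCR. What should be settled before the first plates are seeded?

β-Glycerophosphate supplies phosphate only through hydrolysis. In human marrow cultures, levels reset at feeds and vary with donor and stage, and markers shift with dose. Expect similar behavior in dogs.

1. Pilot 3 mM sodium phosphate, pH 7.4, alongside the draft medium, aiming for steadier exposure.
2. Track medium phosphate around feeds in at least two dogs' cultures, because laboratories get differing results.
3. Measure calcium and phosphate colorimetrically in acid-extracted layers, since stains miss molar ratios below bone's 1.63.
4. Switch if sodium phosphate gives steady levels and bone-like mineral, with no deposits in cell-free wells.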